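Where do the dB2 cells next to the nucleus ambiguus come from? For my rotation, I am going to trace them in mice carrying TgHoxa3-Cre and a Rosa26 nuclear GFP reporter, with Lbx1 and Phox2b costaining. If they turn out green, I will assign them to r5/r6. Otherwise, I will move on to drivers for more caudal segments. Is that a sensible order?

They won't be green, and moving on would be premature. TgHoxa3-Cre misses that group, while MafB-Cre reaches it. At E11.5, only MafB-Cre recombines the whole of r6. My money is on a caudal r6 birthplace, though MafB-Cre might also catch them just over the r7 border or by switching on later. Cross each line separately to your reporter, stain E11.5 embryos for Hoxb4 to locate the boundary, and score labeled dB2 cells per animal. Check for late Cre expression too. Keep r6 as your leading candidate and start the MafB-Cre cross.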